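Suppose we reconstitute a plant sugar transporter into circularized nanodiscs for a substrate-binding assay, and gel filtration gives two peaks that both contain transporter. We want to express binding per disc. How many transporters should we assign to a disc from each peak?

Count copies in each peak separately. Elution reflects the size and shape of protein, lipid and scaffold together, so it need not track copy number. For human VDAC1 on Superdex 200, two-copy cMSP1D1 discs trail one-copy discs and roughly co-elute with mostly one-copy cMSP1D1ΔH5 discs. Your transporter's order is unsettled.

Composition gives a count: N discs holding n transporters each contain nN transporters and 2N scaffolds, so n = 2 × (moles of transporter / moles of scaffold). Remove empty discs, estimate this average by SDS-PAGE against known amounts of both proteins, and make the final assignment by cryo-EM.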